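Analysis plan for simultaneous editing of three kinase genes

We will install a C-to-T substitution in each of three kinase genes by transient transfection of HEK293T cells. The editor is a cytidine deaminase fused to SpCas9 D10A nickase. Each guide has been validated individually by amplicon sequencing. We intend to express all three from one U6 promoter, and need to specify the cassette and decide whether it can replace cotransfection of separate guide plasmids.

The cassette will use conventional tRNA spacing. Omitting processing elements is a reasonable starting point with engineered, nuclease-dead Cas12j-8, whose plain repeat-spacer arrays can support editing in these cells. Our editor uses Cas9 single-guide RNAs, which have no such array format and which Cas9 does not cut apart. We will therefore provide for their release as usual.

1. We will place three tRNA-guide units after U6, followed by a terminator. Cellular RNase P and RNase Z will excise the tRNAs and free the guides. Spacers and scaffolds will match the validated constructs.

2. We will check the design for internal runs of four or more thymidines, which can end U6 transcription early. We will sequence the whole cloned insert, because repeated elements can recombine.

3. We will compare the cassette with each guide alone, an equal mixture of the three guide plasmids and a nontargeting control. Editor DNA and total guide DNA will be constant. Every condition will be included in three independent transfections.

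4. We will harvest cells at 72 hours and sequence all three amplicons. Editing will be the percentage of quality-filtered reads carrying T at the prespecified cytosine, less the nontargeting background. Indels and bystander edits will be reported separately.

5. For each site and transfection, we will divide cassette editing by mixture editing at the same base, and then do the same against the single guide. We will report individual ratios with their mean and spread.

6. We will adopt the cassette if it matches the mixture within replicate variation at every site. If both fall below the single guides, we will examine guide dose and competition for the editor. If only the cassette falls short, we will change the guide order and retest.

7. We will genotype clones before claiming triple-edited cells, because bulk frequencies do not show which edits occur together.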